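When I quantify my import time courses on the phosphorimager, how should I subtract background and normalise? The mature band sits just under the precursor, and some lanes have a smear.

Use lane profiles with a local baseline, and express the mature signal as a percentage of input. Boxes tend to count precursor spillover and smear as mature protein.

1. Work on the original, unsaturated scan in ImageQuant or Fiji. Fiji needs .gel files linearised first, because they are square-root encoded.
2. Draw equal-width lanes and set a baseline from just above the precursor to just below the mature band. Avoid a small rolling ball, which eats into doublets.
3. Split the peaks with a vertical line at the valley, or fit two peaks if the mature band is only a shoulder. Use the same rule throughout.
4. Check against a lane without membrane potential, which should give almost no mature signal if import depends on it.
5. Divide by a 10% input lane on the same gel, scaled to 100%. Correct for methionines lost with the presequence, and check loading by Coomassie.

To compare strains, set the longest wild-type time point to 100% within each experiment, and compare initial slopes across at least three replicates.

If smear rivals the band, rerun that sample. Next time, treat half of each reaction with proteinase K (50 µg/ml, 15 minutes on ice, then 2 mM PMSF) to remove surface precursor, and run a longer gel. Spinning the lysate hard beforehand also reduces smear from aggregates.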